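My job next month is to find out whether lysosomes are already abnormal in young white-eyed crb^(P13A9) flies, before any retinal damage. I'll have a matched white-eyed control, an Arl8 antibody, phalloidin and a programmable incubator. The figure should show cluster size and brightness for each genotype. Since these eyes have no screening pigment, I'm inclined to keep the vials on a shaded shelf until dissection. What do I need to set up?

The lighting matters most, and on reflection the shaded shelf is a poor choice. The Arl8 change in this mutant requires light, so protecting the eyes may give me a false negative. The minimum effective brightness hasn't been established. Anecdotally, even controls need bright days to align Arl8 reliably near the rhabdomere bases.

I can't just leave bright lamps on, either. Controls would form clusters too, and I'd lose the difference, as I would in constant darkness. Rhodopsin turnover might explain the need for light, or a daily cycle might be all it takes. Without knowing, I should stay with conditions that work for this allele.

1. I'll program 12 hours of light and 12 of complete darkness, confirm 2,100–2,500 lux where the vials stand, and look for light leaks at night.
2. I'll house both genotypes together for five days at 25°C. They'll get standard cornmeal food, because the change also requires dietary carotenoids.
3. I'll dissect about six hours after lights-on, so a 07:00 dawn means starting around 13:00.
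4. I'll stain for Arl8 and actin and image everything with identical settings. This regime shouldn't cause obvious rhabdomere loss, but I need to see intact rhabdomeres before calling anything an early change.
5. Working blind, I'll take slices at least 1 µm apart and detect spots at least five standard deviations above the regional mean.
6. I'll divide each stack's mean spot size and intensity by the corresponding means for parallel controls. Flies will be my replicates, so I'll average stacks from the same animal.

If the genotypes look alike, I'll inspect the control alignment and check the food's carotenoids, then try ten days, which is also workable for this mutant. Spare vials started on the same day will cover that.

I'm dropping the shaded shelf and reserving the incubator for bright days and dark nights.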